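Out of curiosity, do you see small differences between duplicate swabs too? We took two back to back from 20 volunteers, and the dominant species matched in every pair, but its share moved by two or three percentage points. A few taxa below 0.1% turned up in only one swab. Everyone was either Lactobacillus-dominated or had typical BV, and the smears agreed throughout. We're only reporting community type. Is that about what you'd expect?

Yes, that's what I'd expect, and it's good agreement. Two swabs pick up slightly different material, and extraction, PCR and sequencing each add a little variation, so a shift of two or three percentage points in the dominant species is unremarkable.

Taxa below 0.1% routinely come and go between duplicates. At 20,000 reads, for example, 0.01% is only two reads, so chance alone can decide whether you see them, and trace background contributes at that level too. They have essentially no bearing on community type.

I'd carry on with one swab per person. Use a consistent rule for these 20, such as always taking the first swab, and keep the second as a backup. If your classifier gives a similarity score, retain it, since a sample near the boundary between two types can occasionally switch with a small shift.

The comparison is worth a sentence in your methods, such as: "In duplicate swabs from 20 volunteers, the dominant species agreed in every pair, with its relative abundance differing by approximately two to three percentage points." Add the number of pairs assigned the same community type, since that's the outcome you're reporting, and you're done.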